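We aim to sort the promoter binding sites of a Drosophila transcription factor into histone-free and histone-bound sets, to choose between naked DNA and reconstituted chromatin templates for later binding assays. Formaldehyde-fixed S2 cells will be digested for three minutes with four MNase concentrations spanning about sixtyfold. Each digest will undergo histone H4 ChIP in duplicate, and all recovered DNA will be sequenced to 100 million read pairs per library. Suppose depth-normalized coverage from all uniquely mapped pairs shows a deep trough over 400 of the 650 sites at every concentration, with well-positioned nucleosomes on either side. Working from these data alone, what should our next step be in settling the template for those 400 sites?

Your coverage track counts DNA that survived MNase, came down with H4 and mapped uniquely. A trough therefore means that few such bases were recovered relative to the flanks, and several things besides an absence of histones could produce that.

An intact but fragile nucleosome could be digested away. Would the mild end of the titration reveal it? Only if it came through as enough DNA to register beside its neighbours. A particle whose DNA is unusually exposed might be cut internally even at the lowest dose, leaving short pieces bound to H4. A light digest yields mostly nucleosome-length and longer fragments, so those pieces would barely lift pooled coverage. Stronger digests would destroy them. An occupied site could therefore show a trough at every concentration.

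That is a risk, and the pooled track cannot say how often it applies. The read pairs can, because they record fragment length. The lightest digest is the place to look, since fragile particles survive best there and stable nucleosomes have shed few short pieces.

I would next take that digest's fragments under about 140 bp, normalize them to their own total, and profile them over the 400 sites. As the one check, treat the stronger digests the same way and confirm that any central peak fades. Sites with such a peak go to chromatin templates, and those without one go provisionally to naked DNA. I am confident in this step, but cannot predict how many sites will move.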